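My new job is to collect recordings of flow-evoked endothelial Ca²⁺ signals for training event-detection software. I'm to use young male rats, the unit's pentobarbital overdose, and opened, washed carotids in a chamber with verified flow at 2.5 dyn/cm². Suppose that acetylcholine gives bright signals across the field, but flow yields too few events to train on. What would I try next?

Most people would add more dye, but bright acetylcholine signals would show that loading was adequate.

Reading back through the plan, I see one input that is defined by its active ingredient and taken from a single source. Anything peculiar to that source would recur in every sample and look like the nature of the material. This happens in sugar-chain analysis, where a fucose-removing enzyme can give false identifications, probably because of a trace of another enzyme left from purification.

For me, that input is the overdose, which I'd hardly have counted as a reagent. If it suppressed signalling, I might write off the preparation, or train the software on a few unrepresentative cells.

And some formulations do suppress it. Pentoject all but removes the flow response in rat carotids, in spite of washing and with acetylcholine responses preserved, whereas Euthatal leaves it intact. Why they differ isn't established. I'd look up our brand and batch, then try a few rats killed with rising CO₂ and femoral exsanguination, keeping dye and shear unchanged. If the drug is to blame, nearly all cells should then respond. I'd stay with CO₂, and use no barbiturate until that particular product had equalled it in a flow test.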